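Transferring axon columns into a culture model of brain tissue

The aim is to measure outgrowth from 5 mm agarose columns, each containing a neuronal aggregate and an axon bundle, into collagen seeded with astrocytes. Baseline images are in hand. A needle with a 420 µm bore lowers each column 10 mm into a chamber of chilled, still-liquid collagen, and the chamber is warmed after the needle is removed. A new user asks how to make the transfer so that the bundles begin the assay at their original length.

Use the ordinary open needle and withdraw it over a fixed plunger. Columns like these are at risk when a needle is pushed deep into solid brain, where tissue can wedge into the opening and ram the contents toward the plunger. In that setting, the tip is covered with a sheath that breaks open at depth. In this chamber, the collagen is liquid throughout the descent and flows around a fluid-filled needle. No solid plug forms, so a sheath has nothing to keep out.

1. Keep the neutralised collagen and the chamber cold, and prepare only as much as you can use promptly. Confirm that the mixture still pipettes freely.
2. Fill the sterile needle with medium and expel any bubbles.
3. Draw up the column gently, with the end that should lie deepest closest to the opening. Bring the plunger just up to its other end without pressing on it.
4. Mount the needle on a manipulator and lower it slowly to 10 mm, staying clear of the chamber floor.
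5. Secure the plunger to a separate support. Raise the needle steadily so that the column is uncovered where it lies, and then lift the needle and plunger clear.
6. Warm the chamber to 37 °C with as little movement as possible, because the column can tilt or sink until the collagen sets. Add medium gently once it has gelled.
7. Image the column that day and compare it with its baseline. Check that the aggregate remains distinct and the axons still run the length of the lumen, as the outline of the agarose says little about its contents.

Use that image as time zero for outgrowth. If a bundle looks disturbed, inspect the next one just after loading, and check for hard suction, drying, or a plunger that slipped. Replace any collagen that starts to thicken before transfer.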